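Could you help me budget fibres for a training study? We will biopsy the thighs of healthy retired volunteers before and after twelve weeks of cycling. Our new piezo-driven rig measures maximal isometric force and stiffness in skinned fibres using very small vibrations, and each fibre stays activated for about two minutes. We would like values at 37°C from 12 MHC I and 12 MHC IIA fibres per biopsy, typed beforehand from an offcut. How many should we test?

Test 13–14 per type, from 12/(1 − exclusion fraction), expecting about 5% exclusions and allowing 12%. Fast fibres' reputation for failing when warm appears protocol-dependent, so it alone warrants neither heavy oversampling nor cooling.

Use three precautions together. Fix both ends with glutaraldehyde before clipping, activate once at 15°C before warming, and keep vibrations near 0.05% of fibre length. Both types should then tolerate three minutes at 37°C.

Evidence across rigs is thin, so count fibres losing over 10% tension. If exclusions clearly exceed 12%, inspect fixation and handling first.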